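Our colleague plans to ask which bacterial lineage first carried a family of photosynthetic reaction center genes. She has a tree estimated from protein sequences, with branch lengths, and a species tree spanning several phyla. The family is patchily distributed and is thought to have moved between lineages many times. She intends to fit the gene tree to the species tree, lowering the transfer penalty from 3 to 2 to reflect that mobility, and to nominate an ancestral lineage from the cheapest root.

The lower penalty should go. In simulated prokaryotic families, parsimonious reconciliation roots more accurately when transfer costs more, even where transfer is very common. Any reconciliation rooting she does should use loss/duplication/transfer costs of 1/2/5.

For this family, however, the choice of method matters more. Heavy transfer pushes reconciliation roots toward the tips, and in real transfer-rich bacterial families a higher cost barely reduces the skew. A small, recent group could appear as sister to everything else and be mistaken for the source of the family.

She should use minimal ancestor deviation (MAD), which searches the gene tree for the root at which branch lengths depart least from a molecular clock. It is the choice for heavy transfer, and also for moderate transfer when the tree is estimated from sequences, as hers is. MAD becomes less accurate as lineages depart from a clock, so her account of the origin should state that dependence.

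I recommend approving the plan once the ancestral lineage is inferred from the MAD-rooted tree.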